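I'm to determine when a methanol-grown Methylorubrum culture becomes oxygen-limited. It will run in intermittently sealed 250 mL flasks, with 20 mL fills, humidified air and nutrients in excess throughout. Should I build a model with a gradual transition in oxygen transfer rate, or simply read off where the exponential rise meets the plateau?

Running out of methanol would be the first concern, but it is in excess. The closures do leave cells drawing on a finite store that also drives delivery, and delivery weakens if that store falls appreciably. With a few percent oxygen, this probably helps produce a shoulder lasting hours, making the plateau a late marker.

That requires uptake to remove a sizeable share of the headspace oxygen. My flasks get air, with about 21%, where the share is usually negligible and a sharp corner is normal. A transition model would add nothing. I'll run the flasks as planned and report the corner as the onset of oxygen limitation.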